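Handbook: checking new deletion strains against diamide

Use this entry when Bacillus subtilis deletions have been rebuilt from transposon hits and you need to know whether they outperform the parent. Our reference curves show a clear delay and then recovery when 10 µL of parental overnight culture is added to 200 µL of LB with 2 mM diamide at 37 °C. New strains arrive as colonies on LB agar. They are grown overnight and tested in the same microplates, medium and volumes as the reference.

A broth dose needs recalibrating, often about tenfold downward, when scattered cells must form colonies on diamide agar. Here the strains meet diamide only in liquid, under the reference conditions, so use 2 mM as usual.

1. Prepare diamide fresh and shield it from light, because degraded reagent weakens the challenge.
2. Match overnight cultures to the usual parental density, then add 10 µL to 200 µL of diamide medium. A heavier inoculum can recover sooner and mimic tolerance.
3. Put the parent in at least three wells per plate, so that each run has its own mean and standard deviation.
4. Include untreated wells for each strain to reveal ordinary differences in growth.
5. Read for 30 hours and extract the time to OD600 0.5, which captures the delay.
6. Flag strains more than one standard deviation quicker than the parental mean, and divide their time by the parent's to rank them.
7. Repeat with independent cultures at several concentrations, because this cutoff is only a shortlist and rankings can vary with dose.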